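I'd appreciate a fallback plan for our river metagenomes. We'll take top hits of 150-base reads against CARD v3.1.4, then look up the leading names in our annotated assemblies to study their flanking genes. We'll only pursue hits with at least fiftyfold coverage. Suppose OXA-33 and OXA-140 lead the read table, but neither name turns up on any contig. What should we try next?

Most people would blame shallow sequencing, but fiftyfold coverage is ordinarily ample for assembling a gene of this size.

Notice that you are joining two tables by name, when one labels fragments and the other labels whole objects. A fragment can match an incomplete reference just as well as the complete one, whereas the whole object scores best against the complete one. The same thing can thus receive different names in the two tables.

Your release stores two incomplete versions of OXA-4, under exactly the names you mention. Reads can land on OXA-33 or OXA-140, while the gene built from those very reads is annotated as OXA-4. You would conclude that two abundant genes had failed to assemble, and overlook the contig you wanted.

Before changing assemblers, line up both references with the entire OXA-1 family. You should find their 768 and 705 bases contained within the 831 of OXA-4. Combine them under that candidate, however few reads it won, and retain any other allele that also contains them. Don't simply go looking for the better-known OXA-1.

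Now search the predicted genes by sequence, using full-length references, and inspect reference coverage and the runners-up. Accept OXA-4 only if the complete gene separates it from its relatives, and remapped reads give even coverage and agree where the alleles differ. You can then study that contig's flanks, reporting one OXA-1 family gene, OXA-4, first detected through OXA-33 and OXA-140.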